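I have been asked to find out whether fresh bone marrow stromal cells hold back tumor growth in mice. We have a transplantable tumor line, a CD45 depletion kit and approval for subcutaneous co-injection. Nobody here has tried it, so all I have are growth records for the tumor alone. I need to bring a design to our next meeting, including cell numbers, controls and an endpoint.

My instinct is to load in plenty of stroma, but that could erase what I am looking for. These cells can inhibit growth convincingly when outnumbered ten to one, only weakly when numbers match, and not detectably when they outnumber tumor cells two to one.

So I will hold the tumor inoculum at 10⁶ and build the main test around 10⁵ stromal cells. Support for that choice is limited, and other groups have had mixed outcomes, so I need my own dose curve. I will include 0, 10⁶ and 2 × 10⁶ stromal cells, and perhaps 3 × 10⁴, with roughly a dozen mice apiece. I will weigh tumors after two weeks.

I also need to know whether any added cell would do, so another group gets 10⁵ CD45-positive cells. Sorting subsets can wait until the best dose repeats.

If the large doses fail, my next move is toward less stroma. Whatever I find will apply to these doses and to co-injection, and I will make no claim about established tumors.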